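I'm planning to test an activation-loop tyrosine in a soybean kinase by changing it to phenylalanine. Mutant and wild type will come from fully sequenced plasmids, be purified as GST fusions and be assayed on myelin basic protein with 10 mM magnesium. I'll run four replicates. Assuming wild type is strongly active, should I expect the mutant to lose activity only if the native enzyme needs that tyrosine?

Most people would first ask about a stray second mutation, which your sequencing excludes. There is, however, a deliberate second change, since your protein has an extra domain joined to it. Added bulk can block contacts or supply new ones, and a molecule may absorb that under one demand but not another. A tagged bacterial resistance protein, for example, can cope normally with one antibiotic and falter against a close analogue, a difference that remains unexplained.

Your wild type resembles the first antibiotic, showing only that the tag is bearable there. With the loop altered as well, activity might collapse, and you would credit the tyrosine with an effect that belongs to the combination.

So no, you could see a loss either way. A plant kinase with this substitution can be practically inactive as a GST fusion and active as an MBP fusion, although both wild-type fusions work. GST dimerises and may worsen a defect, or MBP may mask one. This rests on one residue in one enzyme, so I can't give you odds, and four replicates will only describe your construct more precisely.

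Make MBP versions alongside the GST ones, including a kinase-dead control for each, and free some of every preparation from its tag. Measure autophosphorylation and substrate phosphorylation at equal molar kinase, within the linear range. After subtracting the dead control, divide mutant by wild type. The tyrosine counts as required in vitro only if that ratio stays near zero across formats.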